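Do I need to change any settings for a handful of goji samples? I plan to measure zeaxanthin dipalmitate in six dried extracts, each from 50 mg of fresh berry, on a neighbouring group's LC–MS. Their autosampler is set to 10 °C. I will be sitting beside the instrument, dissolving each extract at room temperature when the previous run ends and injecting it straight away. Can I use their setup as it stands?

Yes, leave the tray at 10 °C and work as you describe.

That setting causes trouble when dissolved goji extracts wait in it. The zeaxanthin dipalmitate signal then drops by about a tenth for each hour at 10 °C, so a rack loaded in the morning gives badly low values by afternoon. For that kind of queue you would use 20 °C, where the signal is stable.

Your extracts, however, go from dissolving at room temperature directly to injection. A loss that builds over hours in the cold has no time to develop, and your sixth sample waits no longer in solution than your first.

Here is a workable routine:

1. Store the dried extracts at −20 °C, and use them within 15 days of extraction.
2. When the instrument is nearly ready, let one tube reach room temperature.
3. Dissolve the residue in 300 µL of methyl tert-butyl ether (MTBE) and 600 µL of ethanol. The MTBE helps dissolve this very apolar ester and greatly improves its signal.
4. Transfer the solution to an amber vial, because light degrades carotenoids, and inject it at once.
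5. Keep a portion capped in amber glass at room temperature. Just before the next injection, dilute it tenfold in 2:1 ethanol:MTBE by volume and run that too. Abundant carotenoids can saturate the detector, so use the diluted reading if the neat one is above the linear range.
6. Move on to the next dried extract.

Put each vial, including the dilutions, into the tray only when its turn comes. If you later switch to loading everything and walking away, change the setting to 20 °C for that session. For these six, use your neighbours' instrument as you find it.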